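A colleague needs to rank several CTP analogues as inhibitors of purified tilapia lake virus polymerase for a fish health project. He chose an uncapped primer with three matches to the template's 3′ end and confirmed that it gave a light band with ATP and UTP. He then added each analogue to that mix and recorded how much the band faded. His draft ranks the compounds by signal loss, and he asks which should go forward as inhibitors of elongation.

This ranking cannot yet support that choice, because ordinary CTP may erase the band too. The enzyme holds template base 2 at the incoming nucleotide site (+1) and sequesters base 3. A three-match primer seats poorly, and CTP, which pairs with base 2, probably outcompetes it. An analogue could score well simply by doing likewise. The mechanism is inferred from limited evidence, so he should run the CTP control first.

He should then remove the primer's last base so that it ends opposite +1. Both versions need testing with ATP and UTP, with CTP added, and with all four. A usable primer gives products that lengthen.

A dinucleotide complementary to bases 1 and 2 will check enzyme activity. A no-primer lane belongs alongside it, although a blank there does not rule out CTP binding. He should also confirm that a stalled product measures primer length plus last position copied minus overlap.

The analogues can then be titrated and ranked using the validated primer and all four natural NTPs.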